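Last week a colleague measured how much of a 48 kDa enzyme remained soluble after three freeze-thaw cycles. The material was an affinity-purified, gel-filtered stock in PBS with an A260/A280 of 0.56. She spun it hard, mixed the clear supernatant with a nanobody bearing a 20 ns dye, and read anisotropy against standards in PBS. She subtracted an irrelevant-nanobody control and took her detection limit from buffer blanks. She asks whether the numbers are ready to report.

Her approach is sound. Freeze-thawing causes trouble for this readout when it releases DNA and RNA from cells. Those polymers stay in a clear supernatant and can slow the free probe, so crude lysate needs nuclease digestion before anyone sets a detection limit. Her sample, however, is purified enzyme with the absorbance ratio of clean protein, and a nuclease would have essentially nothing to digest. Buffer standards match her material. She can report the concentrations that fall below probe saturation, with a detection limit of 3.3 times the blank standard deviation divided by the calibration slope.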